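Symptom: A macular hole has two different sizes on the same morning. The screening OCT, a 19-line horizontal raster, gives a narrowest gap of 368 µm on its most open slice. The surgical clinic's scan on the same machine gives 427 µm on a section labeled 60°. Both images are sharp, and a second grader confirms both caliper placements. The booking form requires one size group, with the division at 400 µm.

Likely cause: The hole is oval and tilted. Its widest direction, like that of most holes, lies off horizontal, so the raster reads low. A shortfall of around 50 µm is ordinary, and remeasuring the raster cannot recover it.

Fix: Open or acquire a full radial set of about 24 sections and confirm that it is centered on the hole. Select the widest meridian and measure its narrowest gap parallel to the pigment epithelium. If this confirms 427 µm, book the hole as large, note the scan mode, and apply no correction.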